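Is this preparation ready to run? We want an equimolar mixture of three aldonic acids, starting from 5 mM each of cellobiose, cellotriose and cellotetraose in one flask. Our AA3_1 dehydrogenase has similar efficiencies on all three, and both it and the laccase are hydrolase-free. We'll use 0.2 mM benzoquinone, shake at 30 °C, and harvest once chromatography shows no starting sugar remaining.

You have substrates characterized singly that will now share an enzyme, and in that arrangement they don't always react in step. An AA3_1 dehydrogenase can, inexplicably so far, take longer chains earlier than its constants suggest. A batch stopped halfway could thus be rich in the longest acid.

To skew the product, though, that preference needs some sugar to be left behind, and your harvest rule leaves none. Whichever goes first, each sugar ends as its own acid, so equal starting amounts give equal final amounts. The order of consumption has no bearing on what you collect. Run the preparation as written, and harvest when the sugars are gone.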